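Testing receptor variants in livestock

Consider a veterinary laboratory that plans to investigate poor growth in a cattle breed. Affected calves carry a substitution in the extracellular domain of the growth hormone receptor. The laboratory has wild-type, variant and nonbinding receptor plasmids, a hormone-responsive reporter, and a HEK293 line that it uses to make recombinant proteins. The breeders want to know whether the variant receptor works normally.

Most workers would transfect the production line once and accept a wild-type-like response. Such assays can, however, pass a receptor variant that fails elsewhere, even when a nonbinding control fails properly, so a pass here deserves checking.

Compare the production line with a liver-derived line at three DNA doses, holding hormone treatment, readout, timing and serum constant. In each host, calculate (variant − empty vector)/(wild type − empty vector). Adopt any conditions that expose a defect in the production cells. If they alone pass the variant at all doses, follow the liver result. Report no defect detected only when both hosts pass it and the control fails.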